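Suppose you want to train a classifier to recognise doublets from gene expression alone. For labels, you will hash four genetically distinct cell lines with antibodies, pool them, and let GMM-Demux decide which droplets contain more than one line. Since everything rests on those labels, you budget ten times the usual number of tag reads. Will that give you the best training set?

It could give you a worse one. Beyond an optimal depth, GMM-Demux and HTODemux increasingly call single cells doublets, possibly by mistaking background for a second tag. That happens with CellPlex on lung tumour cells. If your antibody tags do the same, you will teach your classifier that ordinary cells are doublets.

So start with a modest run. Take 1%, 10%, 50% and 100% of its tag reads, keep the same barcodes, and run GMM-Demux beside demux_tags or deMULTIplex2. Does its doublet fraction keep growing after the other settles? Reads cannot put a second cell in a droplet, so that growth is technical.

Next, use the lines' genotypes to check for missed doublets, and count the unassigned cells. Even deMULTIplex2, accurate as it is overall, has no special talent for catching real doublets. And don't grab just any substitute: hashSolo, or hashedDrops with a relaxed cutoff, can put over half your doublets in the singlet class.

For this training set, use demux_tags labels verified against genotypes, and spend the remaining budget only if assignments are still improving.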